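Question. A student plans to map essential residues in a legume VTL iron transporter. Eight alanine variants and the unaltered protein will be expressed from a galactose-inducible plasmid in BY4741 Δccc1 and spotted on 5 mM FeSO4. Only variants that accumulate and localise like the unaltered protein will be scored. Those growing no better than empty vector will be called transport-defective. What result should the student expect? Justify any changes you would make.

Model answer. Substitutions often destabilise or misdirect a protein, but the scoring rule already excludes such variants.

The design infers loss of function from absence of rescue, which assumes that intact function would be visible in the chosen cells. Visibility depends partly on the recipient's other genes. Where these mask the starting activity, harmless and damaging changes look alike.

The recipient here is BY4741, in which plant VTLs can give no rescue even though they partly complement in the W303 derivative DY150. This unexplained difference is documented for very few proteins, so failure is possible without being certain. The student may find that all nine constructs resemble empty vector, and the rule would then label every substituted residue essential without support.

The mapping should begin in DY150 Δccc1. Using fivefold dilutions on selective galactose plates with and without iron, the student should first establish that the unaltered VTL outgrows the empty-vector mutant. The parent strain and Arabidopsis VIT1 serve as positive controls, and the iron should be titrated if separation is poor. Variants can then be compared with the unaltered protein, and any scored negative in BY4741 must be reassessed in DY150.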